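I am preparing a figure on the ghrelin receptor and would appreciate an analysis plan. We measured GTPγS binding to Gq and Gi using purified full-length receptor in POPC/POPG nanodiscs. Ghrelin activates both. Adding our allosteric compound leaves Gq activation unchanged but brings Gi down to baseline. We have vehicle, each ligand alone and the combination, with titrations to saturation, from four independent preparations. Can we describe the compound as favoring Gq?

Yes, that is the appropriate reading. A single vanished response is suspect when the receptor is assayed in detergent micelles, which can exaggerate selectivity. Your receptor was measured in nanodiscs, so it already had a bilayer, and you can proceed with the ordinary analysis.

Treat each preparation as one replicate, averaging its technical repeats. For each G protein, compare the three ligand treatments with vehicle using Dunnett's test. Also compare ghrelin directly with ghrelin plus compound and give the confidence interval, because failing to differ from baseline does not itself demonstrate a decrease.

Next, subtract baseline and express each response as a fraction of that G protein's response to ghrelin alone. Test whether the compound changes this fraction more for Gi than for Gq. Plot the individual preparations beside the fitted titrations, so readers can see that Gi remains inactive at saturation.

State that the compound directs ghrelin-stimulated coupling toward Gq over Gi in POPC/POPG nanodiscs. Cellular measurements would be needed only to extend that claim to signaling in cells.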